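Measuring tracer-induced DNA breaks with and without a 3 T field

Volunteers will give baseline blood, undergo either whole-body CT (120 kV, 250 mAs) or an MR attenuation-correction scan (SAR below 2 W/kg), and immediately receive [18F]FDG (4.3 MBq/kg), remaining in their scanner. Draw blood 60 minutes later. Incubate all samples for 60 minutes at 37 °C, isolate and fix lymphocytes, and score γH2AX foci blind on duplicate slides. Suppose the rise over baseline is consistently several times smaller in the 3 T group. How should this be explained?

Both groups received the same tracer activity, so the obvious reading is that the 3 T field reduces tracer-induced breaks or speeds their repair. However, baseline blood was drawn before the preparatory scan, so each rise includes whatever that scan did.

The MR scan is non-ionising and should add few or no foci. Whole-body CT at these settings delivers roughly 10–20 mGy to the blood, whereas the tracer delivers only a few milligray at most during the first hour. Foci increase about linearly with dose, and although repair removes some over the two hours before fixation, a substantial share will remain. The CT alone can therefore make one group's rise several times larger, matching both the direction and the size of the result. Blind scoring cannot remove that difference.

Testing the field would require giving the tracer with and without 3 T and postponing any CT until after sampling. As it stands, the result is best explained by the extra X-ray dose in the CT group and provides no evidence of protection by the field.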